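Sugar-coated plates are meant to reveal which sugars a protein recognises. Each sugar is supplied on a carrier molecule, however, and a real ligand can score positive on one carrier and negative on another, possibly through differences in exposure.

Channel recordings are meant to reveal regulators. They can miss inhibition by Bcl-xL if that protein's membrane anchor has been deleted, perhaps because the anchor concentrates it near the channel. Either assay can reject a true partner presented without the right support.

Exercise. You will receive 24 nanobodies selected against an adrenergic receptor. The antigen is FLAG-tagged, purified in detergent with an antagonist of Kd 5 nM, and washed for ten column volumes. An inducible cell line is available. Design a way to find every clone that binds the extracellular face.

Solution. The target is prepared with a companion that the cells won't supply, and interactions that rely on a companion weaken without it. Match the receptor to the sugar or shortened protein, and the antagonist to the carrier or anchor. Untreated cells could give too few hits, because clones selected on washed receptor may bind cells only with a ligand present. The mechanism is unproven.

Adding drug everywhere won't do, since it can block other clones. Use five conditions: vehicle, the purification antagonist, an agonist and two antagonists of different sizes. Preincubate at 10 µM, add an equal volume of nanobody to reach 250 nM, and keep 5 µM ligand in all later buffers. This gives 99.9% occupancy for the purification drug, though weak ligands need more. Retain clones that stain fivefold above matched receptor-negative cells in any condition.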